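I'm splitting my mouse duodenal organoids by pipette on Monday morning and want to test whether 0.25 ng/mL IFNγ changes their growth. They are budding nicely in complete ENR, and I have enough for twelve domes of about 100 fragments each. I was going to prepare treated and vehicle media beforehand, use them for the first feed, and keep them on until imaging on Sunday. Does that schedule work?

Make Monday's feed 500 µL of plain ENR per well, and start IFNγ on Tuesday. Just after pipetting, even your low dose stops some fragments from establishing, which you could mistake for growth inhibition. Vehicle cannot account for a loss that needs both injury and cytokine. Ninety minutes of recovery is enough to avoid it, and an equal 24 hours for all wells adds margin.

Count on Tuesday before dosing, refresh on Thursday, and return to plain ENR on Saturday. That gives four days of exposure, a working limit chosen because five can deplete Lgr5-positive stem cells. On Sunday, measure area for growth and number for survival. Split equally on Monday, count on Thursday, and express relative growth as treated count over vehicle count. Unchanged counts would be unsurprising in complete ENR.

This timing rests on a single laboratory's work, so spare some domes for immediate IFNγ and vehicle. Compare viable organoids per seeded fragment to see how much early dosing costs your line. If Tuesday dosing also causes loss, allow longer recovery or use less IFNγ.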